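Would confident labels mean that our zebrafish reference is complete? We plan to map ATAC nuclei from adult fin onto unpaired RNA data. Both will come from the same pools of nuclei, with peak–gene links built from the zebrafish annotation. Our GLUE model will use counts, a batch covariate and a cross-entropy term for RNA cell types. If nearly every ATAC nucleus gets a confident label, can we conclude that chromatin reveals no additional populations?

Best answer. People will ask whether the two preparations recover different cells, but drawing both from the same pools largely deals with that.

I would look at how your list of known classes, taken from one assay, helps build the space in which the other assay is judged. A model trained that way is rewarded for separating familiar classes, and gets no reward for recognising an unfamiliar one. It probably also arranges the space around boundaries that the unlabelled data follow poorly.

Your RNA types are that list, and a population distinct only in chromatin is the unfamiliar class. In human and mouse tissues, adding an RNA classifier often makes integration methods worse at signalling uncertainty about ATAC-only types. In GLUE it also tends to reduce accuracy on shared types. For zebrafish this is a suspicion, but you could end up confidently giving a new population an old name and declaring the reference complete.

An added RNA classifier usually fails to improve transfer, so base your analysis on unsupervised GLUE and label afterwards from 30 RNA neighbours. Annotate some ATAC nuclei independently, then compare the two models on mean per-type recall, keeping seeds and readout the same. To check what confidence means, remove one known type from the RNA data and retrain both. Its ATAC nuclei should become uncertain, and if they don't, that model's confidence cannot support your claim. Keep the cross-entropy term only if its ATAC gain exceeds run-to-run variation in pools that you didn't use to tune it.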